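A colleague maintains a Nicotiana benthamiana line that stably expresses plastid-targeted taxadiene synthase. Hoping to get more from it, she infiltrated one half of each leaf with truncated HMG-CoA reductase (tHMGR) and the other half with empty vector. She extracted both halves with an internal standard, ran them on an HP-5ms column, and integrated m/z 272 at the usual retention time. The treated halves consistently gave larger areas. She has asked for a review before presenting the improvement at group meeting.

A quick reading would credit taxadiene with signal that may belong to another molecule. In this plant, tHMGR strongly raises an endogenous compound that runs roughly 0.1 minute ahead of taxadiene and also gives m/z 272, 257, 122 and 107. The pair can pass for a single peak several times its proper size, with no extra taxadiene in it. Paired leaves and an internal standard offer no protection, since the compound rises in exactly the halves that were treated.

She should do the following before presenting.

1. Infiltrate wild-type plants with tHMGR and with empty vector, alongside a repeat of both treatments in her line. The wild-type tHMGR sample matters most, because every leaf of her line contains the synthase. Signal gained without the synthase cannot be credited to taxadiene.
2. Record full scans from m/z 30 to 300 for all four groups.
3. Overlay 272 and 122 with 218, 203, 175 and 147, which distinguish the endogenous compound. Compare spectra across the peak, particularly its front, with a taxadiene reference and the wild-type tHMGR extract.
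4. If both substances appear, mix that extract with one from her empty-vector-treated line. Alter the oven program or column until the mixture separates, then rerun the samples and integrate taxadiene only.
5. If separation fails, call the effect undetermined. Subtracting the wild-type area would assume, without evidence, that the synthase has no effect on the other compound.
6. Claim an improvement only if the separated peak increases, has the complete taxadiene spectrum, and is missing from wild-type plants.

The biology also calls for caution. Her synthase draws mainly on the plastid MEP pathway, while tHMGR feeds the cytosolic mevalonate pathway. Some exchange is possible, but interference should be excluded first. The MEP entry enzyme DXS and geranylgeranyl diphosphate synthase are better prospects for raising her yield.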